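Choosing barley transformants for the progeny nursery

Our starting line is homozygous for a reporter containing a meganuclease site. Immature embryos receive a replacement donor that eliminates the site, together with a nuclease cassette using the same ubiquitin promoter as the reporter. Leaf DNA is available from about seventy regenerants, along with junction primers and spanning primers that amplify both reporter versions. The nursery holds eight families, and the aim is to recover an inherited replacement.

1. Map the primers against every transferred cassette. The shared promoter lets recombined donor form a real junction that can integrate anywhere, and template-switching controls will miss it.
2. Digest each spanning product beside a starting-line control, which must cut completely to make resistance meaningful. Score cut signal divided by total signal as roughly 0, 50, 75 or 100%.
3. Choose plants scoring 0% with any junction first. Loss of both sites probably reflects vigorous early cutting, which favors replacement reaching the germline.
4. Include oversized junctions in that first group, because a true event may be repaired by homology at one end and end joining at the other.
5. Use 50% plants to fill gaps, and put higher scores last. Half digestion with a correct junction resembles a heterozygote but often reflects stray donor or chimerism.
6. Self the selections and test about twelve offspring each, since this ranking rests on few events and end joining alone can remove both sites. Seek junction-positive offspring lacking the original allele whose spanning product is entirely donor-derived.
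7. Confirm both ends by blotting and long-range PCR to detect one-sided events.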